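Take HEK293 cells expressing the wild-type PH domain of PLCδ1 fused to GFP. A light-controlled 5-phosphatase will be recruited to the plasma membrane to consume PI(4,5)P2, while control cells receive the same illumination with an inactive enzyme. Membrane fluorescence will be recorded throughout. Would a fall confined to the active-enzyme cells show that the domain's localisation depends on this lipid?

Membrane signal reflects the available lipid, the domain's ability to bind it, and any protein partners. A mutation can alter the last two together, as R42A/R93A does in TKS5, and single mutants are then needed to separate them.

Here the domain is wild type in both groups, so its binding surfaces are identical. Illumination and enzyme recruitment are also shared and cancel in the comparison. The remaining difference is lipid hydrolysis.

Therefore, divide membrane intensity after illumination by its baseline, compare groups, and read a fall specific to active enzyme as PI(4,5)P2 dependence.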